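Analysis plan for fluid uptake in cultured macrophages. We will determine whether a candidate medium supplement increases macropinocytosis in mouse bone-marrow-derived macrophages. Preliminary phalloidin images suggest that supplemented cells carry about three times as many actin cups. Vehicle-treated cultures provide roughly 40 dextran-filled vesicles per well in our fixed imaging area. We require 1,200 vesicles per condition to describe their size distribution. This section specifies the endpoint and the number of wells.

Endpoint. Uptake will be measured as dextran-filled vesicles remaining after washing. Cups will be reported separately, and their fold change will not enter the sample size calculation.

Rationale. At steady state, cup number equals initiation rate times lifetime, but vesicle production equals initiation rate times the fraction closing successfully. Slow or failed closure can therefore increase cups without increasing uptake. In intact Hydra, for example, 50 µM GdCl3 markedly enriches cups with no detectable increase in filled macropinosomes after a 20-minute pulse. That evidence is limited and does not predict our supplement's effect, since other stimuli and cells may raise both readouts. It does mean that a gain must be measured with cargo.

Allocation. Wells required will equal the target count divided by control vesicles per well, giving 1,200/40 = 30 for each condition. Allotting ten supplemented wells on the strength of the cup images would leave about 400 vesicles if uptake were unchanged. The baseline will come from the same culture conditions, pulse length and imaged area as the main experiment.

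Pilot. We will pulse supplemented and vehicle cultures in parallel with pHrodo dextran, wash them and image them promptly. We will use at least three independent cell preparations and analyze wells as nested within preparations. The treated allocation will be reduced only if this pilot shows a gain in vesicles, and it will then be recalculated from the measured vesicle yield.

Interim check. We will count vesicles in the first treated batch and add wells if the yield is short. If cups and cargo disagree, we will film an actin reporter together with dextran, at intervals well below the cup lifetime in these cells, and score the fraction of cups that leave a filled vesicle. A pH-insensitive dextran will test whether impaired acidification is concealing vesicles.

Reporting. An increase confined to cups will be described as cup enrichment. We will give a confidence interval for the vesicle effect, because a nonsignificant result may still allow a modest change.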